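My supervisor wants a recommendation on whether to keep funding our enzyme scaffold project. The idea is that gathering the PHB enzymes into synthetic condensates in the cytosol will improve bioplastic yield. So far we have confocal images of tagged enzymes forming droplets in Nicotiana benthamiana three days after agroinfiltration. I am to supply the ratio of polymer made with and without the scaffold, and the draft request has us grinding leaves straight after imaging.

A ratio is useless if neither side can be quantified, and that is the risk on imaging day. The proteins appear quickly, whereas cytosolic PHB may still be below detection on day 5. Two blanks could close a good project.

I will set aside about ten plants each for scaffolded enzymes, free enzymes and pathway-free controls, all with P19 at matched densities. The infiltrated zones get outlined, receive a repeat dose from new cultures on day 5, and stay on the plant until day 13. I can log tissue damage then, instead of cutting early for fear of it. Weighed samples go for GC-MS against pure PHB standards.

Before dividing, I need the free-enzyme reference above both background and the quantification limit, even if its immunoblot is empty by then. Any gain could come from the scaffold keeping more enzyme around, so I will not claim faster catalysis.

Whether the repeat dose or the extra time matters more is unsettled. Without a side test of each, both stay in.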